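Killer yeast plates are meant to show whether one yeast responds to another. I read that clearing, staining and colony counts can all be negative while the cells respond by elongating. Each readout asks only about inhibition or death.

Western blots have a similar trap. Several antibodies can pick out one wrong band, probably because they recognise overlapping regions and share a cross-reaction. In both cases, I would be counting one fallible observation several times.

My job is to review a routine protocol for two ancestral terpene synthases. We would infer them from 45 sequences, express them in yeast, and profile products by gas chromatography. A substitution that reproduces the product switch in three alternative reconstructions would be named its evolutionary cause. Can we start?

Again the confirmations have a common dependency, and would fail together. The product assays, like the plates, ask only one question, which is what a residue does. The reconstructions, like the antibodies, overlap, here in all 45 sequences.

Sparse sampling can make separate later gains look like a single ancient event. We might reproduce the switch three times with a substitution that never occurred on our branch.

Before starting, I'll add every usable homolog, seeking early-branching descendants and close outgroups, and infer the tree and ancestors afresh. I'll map each candidate's origins and test the revised list. Only a substitution that both stays on the branch and shifts the products gets called a likely cause.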